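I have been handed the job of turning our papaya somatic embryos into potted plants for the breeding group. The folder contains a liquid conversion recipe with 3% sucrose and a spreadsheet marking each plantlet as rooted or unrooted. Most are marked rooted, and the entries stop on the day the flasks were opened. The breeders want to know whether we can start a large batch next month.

I cannot answer from root counts. In black pepper, conversion in sucrose leaves weak taproots and roughly half die in soil, whereas glucose gives thick roots and almost all live. Papaya may have another preference, so I need to check. I will convert embryos with 30 g/L of either sugar, in at least three flasks each, grade root thickness, branching and glassiness, and harden both groups identically. I will scale up whichever gives the larger conversion fraction multiplied by survival fraction, leaving our multiplication medium as it is.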